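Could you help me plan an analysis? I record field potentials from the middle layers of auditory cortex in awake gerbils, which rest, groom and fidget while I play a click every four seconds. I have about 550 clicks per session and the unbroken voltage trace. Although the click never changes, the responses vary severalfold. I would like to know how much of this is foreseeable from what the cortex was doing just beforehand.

I would regress the responses on onset voltage and power(a to b Hz) / power(1 to 50 Hz) from the previous two seconds, fitting the band per session. The customary 1–5 Hz comes from anesthetized animals and overlooks faster changes during waking.

Cross-validate within 70% of your clicks, trying several values of a from 1 Hz and taking b from 5 to at least 40 Hz. Stopping near 10 Hz could miss the optimum. The benefit is uncertain outside mouse barrel cortex, so check on the untouched 30% that the winner beats 1–5 Hz by over two resampling standard errors.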